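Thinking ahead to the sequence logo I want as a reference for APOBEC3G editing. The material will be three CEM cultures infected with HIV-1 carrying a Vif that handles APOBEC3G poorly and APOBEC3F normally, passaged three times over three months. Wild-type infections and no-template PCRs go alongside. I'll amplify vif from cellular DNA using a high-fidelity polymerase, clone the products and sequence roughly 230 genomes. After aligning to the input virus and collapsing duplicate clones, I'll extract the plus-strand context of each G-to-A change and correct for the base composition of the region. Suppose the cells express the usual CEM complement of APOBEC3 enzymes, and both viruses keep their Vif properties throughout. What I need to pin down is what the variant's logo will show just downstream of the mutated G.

APOBEC3G is packaged into virions and deaminates cytosines in single-stranded minus-strand DNA during reverse transcription. It prefers the last C of 5′-CC, especially 5′-CCC. On the plus strand, that reads as GG changing to AG, with the preferred neighbour immediately downstream of the mutated base.

CEM cells also express APOBEC3F, which prefers 5′-TC and so gives GA-to-AA changes. Could it blur my reference? It would have to supply a substantial share of the mutations, but this Vif still degrades it normally while leaving APOBEC3G, the stronger mutator, largely free to enter virions. Residual APOBEC3F editing should stay near the low level in the wild-type infections, which will show that background directly. Reverse transcriptase and high-fidelity PCR errors should also be few beside the APOBEC3G edits accumulated over three months. Collapsing duplicates limits the weight of repeatedly sampled genomes, and the composition correction stops the A-rich sequence from inflating downstream A.

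The variant's logo will show a dominant G at +1, the GG-to-AG signature of APOBEC3G. As a rough estimate, 80 to 90% of changes should fall in that context, with A making up most of the remainder and very little C or T. At +2, I expect a weaker preference for G, with C disfavoured. The logo will serve as the APOBEC3G reference I want.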